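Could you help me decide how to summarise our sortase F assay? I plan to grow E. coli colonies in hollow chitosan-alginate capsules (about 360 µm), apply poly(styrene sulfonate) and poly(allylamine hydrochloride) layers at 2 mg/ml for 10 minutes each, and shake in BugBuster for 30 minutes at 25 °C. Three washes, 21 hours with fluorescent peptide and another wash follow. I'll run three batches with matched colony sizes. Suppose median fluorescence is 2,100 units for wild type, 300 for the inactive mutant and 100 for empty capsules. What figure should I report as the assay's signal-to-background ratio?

The obvious figure is wild type divided by inactive mutant, which is 2,100/300, or 7. The mutant is the appropriate background because its capsules contain the same cell material, with the same autofluorescence and nonspecific peptide binding, and lack only the catalytic activity. Dividing by empty capsules gives 21, but that overstates how well you can distinguish an active clone from an inactive one.

One thing that might complicate this is the coating. If it kept BugBuster out, cells would remain intact and the signal would understate the enzyme present. However, detergent monomers are typically only a few hundred daltons, smaller than the peptide that this wall has to admit, and they can cross even if micelles cannot. Small molecules diffuse across a 180 µm radius in roughly a minute in water, so 30 minutes of shaking allows for considerable slowing by the wall. The 1,800-unit gap between wild type and mutant would itself indicate that enzyme and peptide are meeting. Both strains also have the same coating, treatment and colony size, so any remaining unlysed cells would tend to reduce the contrast and could not create it. Your ratio describes the assay as performed and does not require every cell to lyse.

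The straightforward figure therefore holds. Calculate the ratio within each batch and give the mean and spread of the three values, with the empty capsules listed separately as the capsule blank. Subtracting that blank first would give 2,000/200, or 10, which is a different measure and would need labelling as blank-corrected. For these medians, report a sevenfold signal-to-background ratio, defined as wild type over inactive mutant.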